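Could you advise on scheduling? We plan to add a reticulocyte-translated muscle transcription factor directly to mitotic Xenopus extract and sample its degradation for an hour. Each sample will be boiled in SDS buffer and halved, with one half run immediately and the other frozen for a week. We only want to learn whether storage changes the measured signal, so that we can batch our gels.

Your substrate is made in a mixture that can also modify it, and unplanned modifications can skew whatever is measured next. Reticulocyte kinases give this factor a head start towards a hyperphosphorylated form that escapes destruction, so the degradable fraction can read low.

To mislead you, though, that effect would have to differ between the things you compare. Yours are halves of one sample, divided after boiling has stopped the enzymes. Whatever escaped is equally present in both, and you are drawing no conclusion about how much is degradable.

Go ahead with untreated translation. Load equal volumes, keep exposures consistent, and allow for radioactive decay during the week. Compare the summed bands for each pair across several time courses. If stored and fresh halves agree within ordinary gel scatter, batch your gels.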